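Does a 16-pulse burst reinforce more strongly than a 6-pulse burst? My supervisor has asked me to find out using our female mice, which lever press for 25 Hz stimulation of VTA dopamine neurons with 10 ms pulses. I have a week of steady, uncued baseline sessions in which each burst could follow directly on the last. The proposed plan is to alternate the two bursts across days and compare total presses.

I must first add a lockout of roughly 1 s, counted from the end of each burst. Without it, both bursts could drive pressing to the animals' speed limit and produce a false tie.

I will bracket it with ten minutes each at 0, 1, 3, 10 and 0 s, using one burst size daily. My analysis will test the within-mouse interaction of size and lockout on square-rooted presses from minutes six through ten.

The bursts last 0.21 and 0.61 s, so a 1 s lockout allows about 250 and 185 in five minutes. Lower pressing for the short burst therefore cannot reflect fewer opportunities. I will also check the result without presses made during stimulation.

Timing does not transfer reliably between labs, and the slim evidence for 1 s comes from males, so I will pilot and adjust. Mice can falter at 3 s, while rats can keep working at 20 s. A requirement of 5–10 presses merits a pilot too, although it is known to separate frequencies in rats rather than durations, and larger requirements can shut responding down.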